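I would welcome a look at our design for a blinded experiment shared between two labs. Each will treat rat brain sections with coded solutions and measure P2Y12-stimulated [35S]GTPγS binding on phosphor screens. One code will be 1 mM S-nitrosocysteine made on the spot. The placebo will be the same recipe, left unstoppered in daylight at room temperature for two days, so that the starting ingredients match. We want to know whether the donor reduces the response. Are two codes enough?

No, because your placebo is likely to inhibit more than your treatment. Fresh S-nitrosocysteine reduces P2Y12 responses in rat brain sections, but stock aged as you describe leaves hardly any receptor-stimulated binding. On unblinding, you could conclude that the donor increases a response it actually lowers.

Have both labs use four codes on adjacent sections: buffer, fresh donor, aged donor and equally aged vehicle made without thiol. Measure basal and stimulated binding for each, and compare the agonist-induced increments with buffer. I would accept your placebo only if it matched buffer in both labs, whatever its UV spectrum showed.

Then test specificity by adding 1 mM dithiothreitol during the 90-minute labeling at 20°C, and by repeating the treatment with fresh S-nitrosoglutathione and S-nitroso-N-acetylpenicillamine. Include 0.5 mM nitroprusside and 0.25 mM 8-bromo-cGMP, which do not mimic these donors. I favor S-nitrosylation over S-thiolation as the fresh donor's action, though finding thiol adducts on the affected proteins without S-NO groups would change my mind.

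Make buffer the placebo before you assign any codes.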